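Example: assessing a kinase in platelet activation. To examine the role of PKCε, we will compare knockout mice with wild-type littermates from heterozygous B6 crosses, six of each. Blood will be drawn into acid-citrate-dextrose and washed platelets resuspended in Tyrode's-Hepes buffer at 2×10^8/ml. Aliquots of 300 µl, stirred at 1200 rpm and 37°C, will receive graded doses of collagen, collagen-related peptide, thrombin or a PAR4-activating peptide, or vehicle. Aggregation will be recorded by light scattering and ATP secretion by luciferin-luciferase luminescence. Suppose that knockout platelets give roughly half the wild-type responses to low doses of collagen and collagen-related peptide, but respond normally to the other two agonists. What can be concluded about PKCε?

Your optical signal follows platelets forming aggregates, and the luminescence follows ATP released from dense granules. Fewer platelets, depleted granules or defective integrin could lower these signals, but counts are matched, and those defects should also show with submaximal thrombin or PAR4 peptide. Both give normal responses. Collagen and collagen-related peptide share GPVI, so the deficit points to that pathway. If PKCε were dispensable, you would expect the littermates' dose-response curves to overlap for all four agonists.

Lifelong deletion could alter other PKC isoforms. Compensation would usually shrink a defect, though, and to create this one it would have to halve GPVI responses while sparing PAR responses, which also depend heavily on PKC. That is possible but less likely than loss of PKCε itself. Reduced surface GPVI could also give this pattern, and flow cytometry would check that, but it would refine where PKCε acts without removing the selective requirement.

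You can conclude that PKCε contributes positively to GPVI-mediated aggregation and ATP secretion in mouse platelets at low agonist doses, and is not required for thrombin or PAR4 responses under these conditions. The remaining response shows that it is not essential for GPVI activation, and the experiment does not identify its substrate.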